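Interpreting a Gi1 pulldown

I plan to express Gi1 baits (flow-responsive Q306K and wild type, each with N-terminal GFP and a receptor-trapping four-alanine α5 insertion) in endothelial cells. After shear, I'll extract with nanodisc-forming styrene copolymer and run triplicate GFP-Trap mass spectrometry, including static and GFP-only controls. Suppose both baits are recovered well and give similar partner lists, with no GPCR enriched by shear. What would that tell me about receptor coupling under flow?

Let's draw the bait, starting at its N terminus. Gαi1 normally loses its initiator methionine and is myristoylated on Gly2, which then promotes palmitoylation of Cys3. Myristoylation requires a free N-terminal glycine. With GFP in front, we lose essentially all of it, and most palmitoylation as well. Both baits therefore lack their normal membrane anchors.

How much does that matter? As a rough estimate, confining a protein to a 10 nm layer at the membrane, instead of a cell depth of a few micrometres, raises its local concentration about a hundredfold. Our baits give up much of that advantage while competing with lipidated endogenous Gi. Prenylated Gβγ may recruit some bait, but losing myristate weakens that interaction too. The four-alanine insertion can stabilise a receptor complex only after it forms. Meanwhile, GFP-Trap captures soluble bait perfectly well, so good recovery tells us nothing about function, and two mislocalised baits would be expected to give similar lists.

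We also face an abundance gap. Roughly, a receptor might number thousands to tens of thousands per cell, against up to a million overexpressed baits. Mass spectrometry can cope with that when trapping is efficient, but a further large loss of coupling could readily put the receptor below detection.

This result would therefore tell us almost nothing about receptor coupling under flow, or about whether Q306K changes it. The likeliest explanation is that the tag has disabled membrane targeting in both baits. We should move GFP to a tolerated internal site, such as the αB–αC loop of the helical domain, keeping the N terminus native and the receptor-binding C terminus free. Before repeating the shear experiment, we should confirm plasma membrane localisation and capture of a known agonist-stimulated Gi-coupled receptor through the same copolymer extraction.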